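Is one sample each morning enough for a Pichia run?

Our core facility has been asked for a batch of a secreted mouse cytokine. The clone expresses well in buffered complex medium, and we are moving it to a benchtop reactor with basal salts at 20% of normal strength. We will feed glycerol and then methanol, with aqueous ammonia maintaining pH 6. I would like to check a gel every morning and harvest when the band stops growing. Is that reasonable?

Morning checks could come too late, because in that medium proteases can abruptly wipe out the entire product. Add about 5 g/L ammonium chloride when you prepare the batch, before adjusting the pH. With only a fifth of the phosphoric acid to neutralize, you start with a fifth of the usual ammonium, and ammonia dosing by pH does not guarantee enough later. This advice rests on limited experience, and the link to nitrogen starvation is unconfirmed. On your first run, follow ammonium and reducing gels at intervals of a few hours.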